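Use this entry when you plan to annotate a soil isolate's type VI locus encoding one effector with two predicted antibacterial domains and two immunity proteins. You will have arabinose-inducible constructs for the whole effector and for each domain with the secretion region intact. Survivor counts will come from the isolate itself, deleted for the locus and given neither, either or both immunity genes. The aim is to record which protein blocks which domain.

1. Run the kin competitions, including empty-vector and secretion-deficient attackers. Stop if each truncation is blocked by its own immunity gene, because that resolves both pairs.
2. If a truncation spares kin, confirm its secretion. Don't record it as inactive: a working domain can spare unprotected kin, as happens in Aeromonas, though how often is unknown.
3. Express the domain in a second species to test activity, directing cell-wall enzymes to the periplasm. Use the secretion domain alone as a control. Without toxicity, check expression and record "unresolved", since this species may be insensitive too.
4. If it is toxic, identify the attacker's other antibacterial effectors from wild-type and secretion-deficient secretomes, because genome searches can miss one.
5. Delete them, retaining immunity and structural genes, so that their killing cannot mask yours. Verify that killing of the second species disappears and returns with the full effector.
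6. Remap using the new prey, stripped attacker and stronger induction together, since internal toxicity doesn't prove that a delivered dose kills. Record a pair when exactly one immunity gene protects.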